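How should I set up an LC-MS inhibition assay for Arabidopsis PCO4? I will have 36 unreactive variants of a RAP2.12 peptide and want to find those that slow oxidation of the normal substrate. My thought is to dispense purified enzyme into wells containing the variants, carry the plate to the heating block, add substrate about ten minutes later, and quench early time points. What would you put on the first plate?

Use that plate to compare mixing orders for three or four variants. PCO4 that waits with a substrate mimic gives several times the rate of enzyme that waits alone, so your layout would report intended inhibitors as activators. Delivered with substrate, mimics give little or no enhancement, although timing is only the likely explanation until you compare directly.

Prepare double-strength enzyme with FeSO4 and ascorbate, and double-strength substrate with TCEP. Put 400 µM variant in one mix or the other, hold six minutes at 25 °C, and combine equally, giving 200 µM variant and 20 µM substrate. Divide each initial rate by its matching vehicle rate. Include unrelated peptides at 200 µM, since they can lift rates a little too.

Add wells of just-diluted enzyme, with and without variant. A preincubated sample that outruns both and the held control suggests true activation. One that only nears fresh enzyme while the held control sags can be explained by protection.

Fix any activity loss first. If preincubation still boosts rates, try screening by simultaneous addition, with separate preincubated wells for slow binders.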